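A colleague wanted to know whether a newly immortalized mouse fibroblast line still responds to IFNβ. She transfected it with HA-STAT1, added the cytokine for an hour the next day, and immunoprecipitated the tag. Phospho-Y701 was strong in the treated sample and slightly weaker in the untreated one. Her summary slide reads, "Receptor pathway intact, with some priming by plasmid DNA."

That conclusion could pass a line whose receptor does nothing. Excess STAT1 can itself lead to Y701 phosphorylation, even without IFNAR1, which shrinks apparent induction and conceals defects. Her bands establish only that some kinase reached the protein. Evidence for this effect is limited, and other systems behave cleanly for unknown reasons, so she should test hers. I would request transfected wild-type and IFNAR1-knockout cells beside her line, each untreated and treated. If the knockout retains the band, DNA-induced type I interferon cannot fully explain it, and she should assay endogenous STAT1 without transfection.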